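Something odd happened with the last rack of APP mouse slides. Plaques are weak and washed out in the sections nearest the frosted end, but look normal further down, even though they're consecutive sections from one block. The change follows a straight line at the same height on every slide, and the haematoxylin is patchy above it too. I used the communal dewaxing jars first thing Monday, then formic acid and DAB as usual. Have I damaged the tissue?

The tissue is almost certainly fine. The xylene was probably low after evaporating over the weekend, leaving wax on the sections nearest the frosted end and blocking both antibody and haematoxylin. A low alcohol jar can do something similar, so compare the liquid levels with your line, using a blank slide in the rack.

To rescue them, soak off the coverslips in xylene, give three further five-minute changes in fresh xylene, and rehydrate through fresh alcohols. Repeat the formic acid and immunostaining on one slide first.

The lower sections will darken if restained, so use spare sections for quantification. Next time, check that every bath covers the top section by about a centimetre. Water beading on a rehydrated slide warns you that wax remains.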